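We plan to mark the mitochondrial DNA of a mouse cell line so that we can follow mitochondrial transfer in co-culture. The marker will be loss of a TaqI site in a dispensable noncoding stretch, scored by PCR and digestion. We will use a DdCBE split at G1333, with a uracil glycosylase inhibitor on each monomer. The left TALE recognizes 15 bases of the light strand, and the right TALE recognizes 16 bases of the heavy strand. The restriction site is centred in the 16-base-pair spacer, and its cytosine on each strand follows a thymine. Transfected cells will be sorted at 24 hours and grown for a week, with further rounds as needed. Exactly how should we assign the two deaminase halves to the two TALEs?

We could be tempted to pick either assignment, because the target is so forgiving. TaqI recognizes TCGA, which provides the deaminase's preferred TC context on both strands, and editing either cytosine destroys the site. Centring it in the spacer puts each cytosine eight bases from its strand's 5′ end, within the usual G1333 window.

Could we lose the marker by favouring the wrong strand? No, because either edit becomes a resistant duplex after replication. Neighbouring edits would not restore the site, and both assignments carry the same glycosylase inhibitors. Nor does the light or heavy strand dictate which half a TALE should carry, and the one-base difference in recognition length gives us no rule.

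Is there anything left that would make us need the more active of the two arrangements? The fusions might differ somewhat in expression or positioning, so their editing rates need not be identical. But whichever strand an arrangement favours, it finds a cytosine in the same context and at the same distance along the spacer. We need only a recognizable loss of cutting, and further rounds are already planned if the first leaves too many genomes unmarked. Building the reciprocal pair would be optional tuning, and nothing about this target calls for it.

Either assignment is therefore suitable, provided the two TALEs carry different halves. We will put G1333-N on the left TALE and G1333-C on the right, simply to make a choice, then sort at 24 hours and score after a week. We should digest an amplicon from untreated cells alongside, since incomplete cutting would mimic editing.

We can be fairly confident of obtaining TaqI-resistant product with this pair. We cannot predict the edited fraction, so the digest will tell us how many more rounds the donor cells need.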